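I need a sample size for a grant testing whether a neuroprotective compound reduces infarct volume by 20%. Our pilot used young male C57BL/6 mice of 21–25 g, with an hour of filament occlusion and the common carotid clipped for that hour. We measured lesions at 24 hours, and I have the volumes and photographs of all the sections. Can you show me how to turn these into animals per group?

Your pilot may mix two kinds of lesion, which would inflate the sample size. Many C57BL/6 mice depend on carotid flow to supply the posterior cerebral artery. Clipping can add hippocampal and thalamic infarction and roughly double their lesions, so check your posterior photographs.

Then repeat the pilot with the common and internal carotids open throughout. Temporarily tie the pterygopalatine artery to reduce collateral flow, and insert a 0.23 mm filament through the external carotid stump. Use a 1.5 mm coating, since longer ones can obstruct the posterior artery. Confirm a Doppler fall above 80%, then remove the filament and tie after 60 minutes.

Express each infarct as 100 × (contralateral volume − surviving ipsilateral volume) / contralateral volume, using hemisphere volumes. For 80% power at a two-sided 5% significance level, you need approximately 16 × (SD/difference)² mice per group, where the difference is 20% of your new mean. Round up and allow for losses.

Experience with this surgery is mixed across laboratories, so verify posterior sparing and use your own SD.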